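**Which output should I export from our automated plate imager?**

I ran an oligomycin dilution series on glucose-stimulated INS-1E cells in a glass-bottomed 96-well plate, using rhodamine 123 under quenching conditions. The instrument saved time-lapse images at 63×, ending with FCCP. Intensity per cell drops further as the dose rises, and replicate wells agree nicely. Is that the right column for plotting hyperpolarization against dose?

**Best answer:** Export nuclear intensity instead. Mitochondria dominate the per-cell value, and oligomycin can make them fainter without polarizing them further. Replicate wells will faithfully repeat that error.

Spatially high-pass filter each series, take its maximum projection across time, and mask nuclear areas untouched by mitochondria. Measure those masks on unfiltered frames, correcting for background and scaling to baseline. This follows cytosolic dye and should climb with FCCP. Export the filtered mitochondrial signal too. Wherever it sinks with the per-cell value while nuclei hold steady, you cannot claim hyperpolarization at that dose.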